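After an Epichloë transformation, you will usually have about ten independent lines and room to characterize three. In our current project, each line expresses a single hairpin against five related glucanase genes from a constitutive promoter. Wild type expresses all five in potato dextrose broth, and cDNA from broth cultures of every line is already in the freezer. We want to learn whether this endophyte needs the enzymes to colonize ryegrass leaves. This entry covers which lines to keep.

Decide using RNA from colonized ryegrass. Screening the frozen cDNA is quicker, but a gene that is well silenced in broth can return to normal or become overexpressed in the plant, possibly because family members regulate one another. Neither a constitutive promoter nor adding grass extract guarantees against this.

1. **Map wild-type expression in ryegrass over time.** Pick early and established stages that cover the induction of all five genes, because one harvest can miss a late riser.
2. **Inoculate plants before discarding any candidate.** Include wild type and an empty-vector line, with at least three biological replicates per stage. This step matters most, because it tests silencing where colonization will be scored. Keep cultures for comparison and for spotting growth defects.
3. **Assay each target and the untargeted paralogs separately.** Relatives may rise when others fall. Use primers outside the cloned fragments so that hairpin RNA is not counted.
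4. **Normalize to stable, fungus-specific references.** Most of the RNA belongs to the grass. Calculate ΔCq = target Cq − mean reference Cq, then ΔΔCq = line ΔCq − wild-type ΔCq from the same tissue and stage. At efficiencies close to 100%, relative expression is 2^(−ΔΔCq).
5. **Rank lines one gene at a time.** Four silenced genes can mask an overexpressed fifth in a mean. Weigh abundance too, since a sharply induced transcript may remain scarce.
6. **Act on shared escapes.** If the same gene escapes everywhere, redesign the hairpin or limit the claim to the silenced genes. Normal colonization cannot then show that the family is dispensable.
7. **Verify during the colonization experiment.** Repeat the qPCR and, where feasible, assay total glucanase activity, which may fall much less than the transcripts. Require independent lines to agree, because one line may have an unrelated defect.

The evidence behind this precaution is limited and comes from pathogens. Comparing your broth and leaf values will show whether our mutualist behaves similarly.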